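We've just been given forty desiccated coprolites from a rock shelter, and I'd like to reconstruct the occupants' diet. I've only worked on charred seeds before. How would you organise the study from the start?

I'd build the study around macroremains, where your seed skills transfer, and pilot five specimens first.

1. Photograph, weigh and record each one's context, wearing gloves and keeping them dry.
2. Halve them lengthwise and archive one half. Before wetting anything, reserve interior samples for DNA and lipids to establish which are human. Lipids alone may pass dog faeces as human, so if dogs could have been present, have an ancient DNA lab check the host even in human-looking specimens. Keep those dominated by dog DNA out of the human diet as possibly canine.
3. Rehydrate a few grams in 0.5% trisodium phosphate for at least 72 hours, adding Lycopodium tablets for pollen concentrations.
4. Sieve at 250 µm and sort seeds, tissue, bone and hair, using uncharred reference material. Keep the fines for pollen, phytoliths and parasites.
5. Radiocarbon date specimens across the layers.

Report foods by how many specimens contain them, since each represents only a few meals. Add dietary DNA or protein analysis if meat matters, as microscopy underrepresents it.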